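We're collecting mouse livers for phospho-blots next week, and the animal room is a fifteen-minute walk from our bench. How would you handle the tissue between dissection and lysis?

Freeze the tissue in the animal room and carry it back on dry ice or in liquid nitrogen. Phosphorylation changes within seconds to minutes of losing blood flow, so wet ice won't protect it for the walk.

Take one mouse at a time and remove the liver first. Cut 50 to 100 mg pieces from the same lobe, blot briefly, and drop them into liquid nitrogen, aiming for under a minute. Transfer them to labeled, prechilled cryovials and store at −80°C. For ischemia-sensitive targets such as AMPK, freeze-clamp under anesthesia if your protocol allows. If nitrogen isn't permitted there, use isopentane chilled on dry ice.

Keep the euthanasia method, time of day and feeding state consistent, and alternate between groups, because liver signaling responds to all three.

At the bench, homogenize each piece straight from frozen in about 1 ml of ice-cold RIPA per 50 mg, with fresh protease and phosphatase inhibitors. Leave on ice for 20 minutes, spin at 14,000 g for 15 minutes at 4°C, and collect from beneath the fat layer, spinning again if cloudy. For very labile sites, powder the frozen tissue and lyse in hot 2% SDS instead.

Freeze three or four pieces per mouse in separate tubes, so a repeat never means thawing tissue.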